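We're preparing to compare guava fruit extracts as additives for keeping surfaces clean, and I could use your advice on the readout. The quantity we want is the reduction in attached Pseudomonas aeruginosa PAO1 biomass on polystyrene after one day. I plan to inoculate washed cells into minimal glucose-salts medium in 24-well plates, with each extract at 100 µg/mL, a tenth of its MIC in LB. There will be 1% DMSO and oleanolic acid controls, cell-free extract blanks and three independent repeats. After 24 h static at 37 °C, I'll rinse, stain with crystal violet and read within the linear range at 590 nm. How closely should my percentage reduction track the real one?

Your MIC comes from LB, while the assay uses minimal medium, where a tenth of that concentration might still slow PAO1. Weaker staining could therefore partly reflect fewer cells. That would matter if you were claiming a specific antibiofilm mechanism, but your quantity is attached biomass after one day. If an extract leaves less on the polystyrene by slowing growth, that reduction is just as real, and crystal violet will properly count it.

Your percentage should therefore track the real one closely, within ordinary well-to-well scatter. The stain reports retained cells and matrix, your blanks account for dye bound by extract deposits, and you are reading in the linear range. Subtract the matching cell-free blank from each reading, then calculate 100 × (1 − treated/DMSO control). Keep rinsing consistent, and report the mean and spread of the three independent repeats, with oleanolic acid as the benchmark. As a rough guide, differences of ten percentage points may be within noise, while large, repeatable differences will rank your extracts reliably.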